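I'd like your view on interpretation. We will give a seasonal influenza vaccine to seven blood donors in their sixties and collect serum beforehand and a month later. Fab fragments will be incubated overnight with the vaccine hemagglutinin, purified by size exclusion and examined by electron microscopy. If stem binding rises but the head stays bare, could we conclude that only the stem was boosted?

That claim relies on something being missing after fractionation. Such steps can shed delicate associations while sturdy ones come through and reassure you. When ribosomes are split by removing magnesium, for example, some true ribosomal proteins are released and seem not to belong to either subunit.

Your stem Fabs would be the sturdy survivors. Donors this old may also recall head antibodies raised against earlier strains, whose Fabs hold today's version weakly and probably leave it on the column. You could call the response stem-only when it isn't, so report the head sites as undetected.

Those antibodies can appear on hemagglutinin resembling the priming strain, although nobody knows how commonly. Choose two older strains of that subtype that your donors probably met. Map both bleeds on each, separately from the vaccine antigen. You need the early bleed because a head Fab might have been there all along. If a head site appears or grows only on an older antigen, check it by competition assays on the paired sera.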